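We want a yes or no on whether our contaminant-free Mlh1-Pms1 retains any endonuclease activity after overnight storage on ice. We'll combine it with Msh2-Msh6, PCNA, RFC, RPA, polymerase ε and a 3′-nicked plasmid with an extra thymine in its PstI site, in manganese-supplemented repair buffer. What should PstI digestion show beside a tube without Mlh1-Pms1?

You'll be reading a band that two kinds of molecule can occupy, which ordinarily inflates the expected one. Antibody Fab preparations likewise look too pure when heavy chains pair into inactive dimers of the same size.

Here, PstI can nick the insertion-free strand of unrepaired DNA, and a nearby Mlh1-Pms1 nick opposite produces repair-sized fragments without synthesis. That misleads when the conclusion depends on which route made the fragments. You ask only whether the endonuclease works, and both routes to extra cleavage require it to cut.

Expect stronger fragment bands with active Mlh1-Pms1 than without it. Run the two tubes as planned, digest them identically, and take a reproducible increase as evidence that the stored protein retains endonuclease activity.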